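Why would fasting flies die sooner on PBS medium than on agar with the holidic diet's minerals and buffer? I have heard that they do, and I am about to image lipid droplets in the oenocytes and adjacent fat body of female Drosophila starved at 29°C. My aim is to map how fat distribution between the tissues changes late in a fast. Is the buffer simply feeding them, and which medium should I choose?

The cause is not settled. The acetic acid buffer supplies just 10 kcal per litre of medium, which does not account for most of the gain. Flies might benefit from ions and trace metals missing from PBS, or its salt load or pH might speed their use of reserves.

The effect itself is real in at least one laboratory genotype, whose females live up to about ten days on mineral agar at 29°C. That time matters for imaging. In controls on this medium, oenocyte droplets rise and then fall, and small droplets appear in the neighbouring fat body after day 5. A short series misses those late changes. Whether flies on PBS skip them or go through them earlier remains an open question. Should you want to say that the sequence ends in exhausted stores, assay triglyceride and glycogen in dying flies too.

Put every group on 2% agar with only the holidic ions, trace metals and buffer, renew the vials every second day, and image fed flies and survivors on days 3, 5 and 7.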